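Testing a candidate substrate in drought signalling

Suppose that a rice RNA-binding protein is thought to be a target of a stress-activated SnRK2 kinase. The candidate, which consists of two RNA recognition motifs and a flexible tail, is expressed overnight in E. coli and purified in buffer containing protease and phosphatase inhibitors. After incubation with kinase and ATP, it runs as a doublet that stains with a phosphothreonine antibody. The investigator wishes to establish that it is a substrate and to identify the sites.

The detail that matters is the night the substrate spent inside E. coli. The bacterium's own kinases can phosphorylate serine, threonine and tyrosine in a plant protein that has no kinase domain, and the inhibitors may preserve their work. The doublet might have stained just as strongly before the reaction.

Begin, therefore, with the measurement on which everything else depends. Blot the untreated preparation and analyse it by mass spectrometry, searching for phosphate on all three residues. Treat the two bands separately, because the lower one need not be unmodified. Evidence for this background is too limited to say how common it is, and a preparation with no signal needs only ordinary controls. Use the same batch in every later comparison.

Phosphatase treatment cannot replace this baseline. Loss of signal indicates real phosphate, but persistence does not prove nonspecific binding. Lambda phosphatase can leave signal even at a raised dose, and calf intestinal or shrimp alkaline phosphatase may do nothing visible. If you treat the substrate, blot it again, and remove or inhibit the phosphatase before the assay.

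Next, measure what the SnRK2 adds. Gamma-labelled radioactive ATP is best, since only new phosphate is detected. Run no-substrate, no-kinase and inactive-kinase controls. With antibodies, use unsaturated exposures and calculate:

Increase = (phospho-signal ÷ substrate amount) in the complete reaction − (phospho-signal ÷ substrate amount) without kinase.

Accept the increase only if it is reproducible and needs both ATP and active kinase.

Finally, map reacted and untreated protein side by side. Count only sites that are new or stronger, and confirm that mutating them lowers fresh incorporation. Draw no conclusion about stretches lacking peptides, and do not assume that rice uses the sites found in the starting material, whatever their prediction scores.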